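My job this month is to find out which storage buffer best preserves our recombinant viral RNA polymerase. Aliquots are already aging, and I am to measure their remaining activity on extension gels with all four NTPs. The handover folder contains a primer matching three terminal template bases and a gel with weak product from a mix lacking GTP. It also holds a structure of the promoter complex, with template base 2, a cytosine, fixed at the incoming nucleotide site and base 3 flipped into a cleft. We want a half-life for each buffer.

A half-life means something only if fresh enzyme gives a dependable signal, and that gel does not establish one. The primer reaches beyond base 2 toward a base the protein has put away. Once I supply GTP, it could occupy the site opposite base 2 and exclude the primer. I might then blame every buffer for killing the enzyme. A more stable overlap would not address that.

I will order a version one base shorter at its 3′ end. Using fresh enzyme, I will try both primers in the old partial mix, then with GTP, making sure I finish with all four NTPs. If GTP removes the old primer's band while the shorter primer's product lengthens, I switch. I need this check because the mechanism is inferred and may not hold for every polymerase.

A dinucleotide complementary to bases 1 and 2 will be my activity control. An empty no-primer lane would not clear GTP, which can bind without starting a chain.

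Only then will I assay the stored aliquots within the linear range, fit ln(activity/initial activity) = −kt if decay looks exponential, and calculate each half-life as 0.693/k.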